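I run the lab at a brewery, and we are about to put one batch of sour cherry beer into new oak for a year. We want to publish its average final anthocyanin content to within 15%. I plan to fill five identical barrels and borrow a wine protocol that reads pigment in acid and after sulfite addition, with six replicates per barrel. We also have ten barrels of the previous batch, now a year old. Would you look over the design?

Your ten older barrels can tell you whether five will do. The borrowed protocol finds anthocyanins by difference, and once around half the pigment is polymerized, small shifts in either reading move the answer greatly. In red wine, that can mean a coefficient of variation (CV) of 30–50% across barrels whose color varies only a tenth as much. Those figures have a narrow basis and may not carry over to beer.

1. Degas and clarify a sample from each older barrel. Run your protocol in triplicate, along with HPLC or a pH-differential assay. Wine CVs with these alternatives can be 3–10%, but the advantage is unexplained and needs confirming.
2. Separate the noise using observed CV² = barrel CV² + assay CV²/3. If the barrel term dominates, six replicates will gain you almost nothing.
3. For each assay, enter the observed CV into n = (t × CV/15)², with the 95% t value for n − 1 degrees of freedom. Five barrels work at 10%, while 30% requires eighteen and 50% about forty-six.
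4. Adopt a steadier assay, if you find one, before buying more oak. Publish the interval you finally achieve.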